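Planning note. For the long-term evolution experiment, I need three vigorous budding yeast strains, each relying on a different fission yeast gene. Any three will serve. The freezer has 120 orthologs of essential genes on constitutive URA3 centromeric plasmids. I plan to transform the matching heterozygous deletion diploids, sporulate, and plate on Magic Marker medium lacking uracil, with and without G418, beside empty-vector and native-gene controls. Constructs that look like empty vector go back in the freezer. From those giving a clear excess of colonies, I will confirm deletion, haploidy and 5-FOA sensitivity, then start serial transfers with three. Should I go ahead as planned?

The goal is any three working replacements from 120 candidates, a success rate of only 2.5%. Although the two yeasts diverged long ago, many conserved essential genes complement across such distances. Even a deliberately pessimistic guess of one in ten would provide twelve candidates. Failures caused by unsuitable expression, incompatible partners or, in genomic clones, poorly spliced introns would matter in a survey of replaceability. Here they merely shorten the list, and no conclusion is being drawn from constructs returned to the freezer.

Magic Marker selection was built to recover haploids from these heterozygous deletion diploids. It requires sporulation, a functioning mating-type-specific reporter and recessive drug resistance, none of which a typical ortholog should disturb. The plasmid must also pass through meiosis. Centromeric plasmids reach enough spores for bulk plating, and omitting uracil selects those spores. The usual glutamate-based recipe permits G418 selection, while the plates without G418 and the native-gene controls reveal failures of sporulation or recovery.

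False positives would be more costly. Diploid escapees or aneuploids retaining the native gene can grow under selection, but the empty vector measures that background. Confirming the deletion and haploidy then addresses individual isolates, and 5-FOA sensitivity shows that they cannot dispense with the plasmid. Plasmid loss during serial transfer is likewise self-limiting, because cells that lose it lose an essential function.

Weak complementation could produce colonies without producing a vigorous strain. However, growth will be evident on the selection plates and during confirmation, and the likely surplus of hits allows the healthiest three to be chosen. Later changes in plasmid copy number or expression would be adaptations of strains that still rely on the foreign gene.

There is little risk of either finding too few strains or starting with one that does not depend on its ortholog. The work should go ahead as planned.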